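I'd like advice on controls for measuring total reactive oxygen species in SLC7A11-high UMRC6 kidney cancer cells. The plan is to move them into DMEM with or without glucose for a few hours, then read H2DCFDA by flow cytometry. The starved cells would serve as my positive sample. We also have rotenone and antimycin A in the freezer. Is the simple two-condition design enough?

Yes, it is. Pairing starvation with those inhibitors matters when the probe is MitoSOX. In some renal carcinoma lines, neither glucose withdrawal nor 4–6 hours of the inhibitors moves that signal much, while the combination raises it greatly. That varies from lab to lab, so MitoSOX users should try vehicle and inhibitors in both media.

Your probe is H2DCFDA, and its signal rises in glucose-starved SLC7A11-high cells with no inhibitors at all. Adding them would only complicate the comparison.

Rinse the cultures and give them media matched in everything except glucose. Load the probe identically, protect the samples from light and include unstained cells to show background fluorescence. Starvation kills these cells within hours, so harvest while plenty remain alive and add a viability dye that is spectrally distinct from the green probe. Then compare the live-cell medians.

Leave the inhibitors in the freezer and run your two conditions.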